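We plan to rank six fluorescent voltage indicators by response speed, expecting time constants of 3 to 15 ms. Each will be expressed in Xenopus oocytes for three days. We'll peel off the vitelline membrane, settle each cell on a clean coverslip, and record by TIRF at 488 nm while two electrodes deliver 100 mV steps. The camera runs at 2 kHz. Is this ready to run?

Think about how current reaches the surface you are watching, which lies against an insulator. A membrane is a capacitor, and when its only connection to the bath is a very thin film of liquid, it charges through a large resistance. Its voltage trails that of freely exposed membrane.

TIRF sees just that part of your oocyte, and peeled membrane seals tightly to clean glass. A contact 200 µm in radius over a 5 nm gap needs roughly 10 ms to charge, even while the electrodes report a crisp step. Your indicators would all look too slow, and the best would bunch together near the charging time.

Before running it, hold the membrane off the glass with a hydrated, conducting polymer layer, thin enough to keep it within the roughly 100 nm that TIRF illuminates. Albumin reduces sticking but adds only a few nanometres. Polyethylenimine (PEI) of molecular weight about 750,000 gives a working cushion, although its positive charge suggests an adhesive. Cover thoroughly cleaned glass with about 8.6 mg/mL in recording saline for 30 minutes, rinse extensively with saline, and lower the oocyte into the still-filled chamber.

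Then record step responses from the undersides of oocytes stained with the fast dye di-8-ANEPPS, on coated and bare glass. You need charging several times faster than your quickest indicator. Submillisecond clamping isn't established on PEI, so confirm the front-runners by cut-open voltage-clamp fluorimetry.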